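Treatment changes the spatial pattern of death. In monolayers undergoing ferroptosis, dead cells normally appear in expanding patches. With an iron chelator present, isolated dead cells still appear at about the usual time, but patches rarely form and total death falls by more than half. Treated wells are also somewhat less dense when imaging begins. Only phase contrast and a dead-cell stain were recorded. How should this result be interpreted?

The pattern suggests that chelation limits the spread of death between cells more than its initiation, but the lower density prevents a firm conclusion. Iron-dependent lipid peroxidation can propagate to neighbours, so fewer patches with unchanged onset fits that model. However, wider gaps between cells could also interrupt spread, and chelators slow proliferation. Sparse cells are usually more susceptible to ferroptosis, which argues somewhat against density explaining the lower total death.

The isolated deaths are not necessarily iron-independent ferroptosis. They could reflect incomplete chelation, background death or chelator toxicity, which phase contrast and a dead-cell stain cannot reliably distinguish. If you used deferoxamine, it mainly binds extracellular iron, so with a rapid trigger it can block spread while leaving the first cells unprotected. This may not hold in your system, so check with membrane-permeable 2,2′-bipyridyl at 100 µM, added before the trigger. Losing the isolated deaths too would support their iron dependence.

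In the existing movies, measure isolated deaths per starting cell, then the probability that a touching neighbour dies within a fixed window, such as an hour. Compare regions of matched local density, using wells as replicates. Also shuffle death times among cell positions, since less death produces fewer clusters by chance alone. If the excess risk to neighbours still falls, reduced propagation is well supported.

Next time, match density at imaging and include chelator-only, iron-saturated chelator and 1 µM ferrostatin-1 controls. C11-BODIPY would show whether an oxidation front still travels outwards. For now, report that chelator treatment reduced total and clustered death, consistent with impaired propagation, and state the density difference.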